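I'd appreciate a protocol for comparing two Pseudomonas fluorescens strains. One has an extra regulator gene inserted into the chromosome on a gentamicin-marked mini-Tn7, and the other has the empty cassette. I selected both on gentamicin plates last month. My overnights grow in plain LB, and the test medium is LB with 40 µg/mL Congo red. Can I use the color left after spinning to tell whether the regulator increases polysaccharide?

Yes, your plan is suitable as it stands. Gentamicin is a concern when it shares the liquid with Congo red, because it can precipitate the dye and make it look bound. In your work, the antibiotic was used only on last month's plates. Both liquid media are free of it, and carrying a resistance gene does not put any into the broth. Proceed in the ordinary way.

1. Start overnights from several separate colonies of each strain, so that you have independent replicates.
2. Dilute each to OD600 0.05 in your dye medium, using the same volume and type of tube throughout.
3. Set up a matching culture without dye from every overnight. These will show growth differences and any secreted material that absorbs at your wavelength. Also prepare uninoculated tubes of dye medium.
4. Incubate all the tubes together, without shaking, for the same length of time.
5. Break up any pellicles and centrifuge at 14,000 × g for five minutes. Draw off the supernatants without disturbing the pellets, and read them at 490 nm against plain LB.
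6. Calculate percent bound as 100 × [1 − (S − B)/C]. Here S is the reading from the culture with dye, B is from its partner without dye, and C is from the uninoculated dye medium.
7. Estimate biomass from well-dispersed portions of the dye-free cultures set aside before spinning. Normalize to it if the strains grew differently.

Compare the regulator strain with the empty-cassette strain across your replicates. Consistently greater binding for the same biomass supports increased production of Congo red-binding polysaccharide. Mini-Tn7 insertions are stable without selection, so you have no plasmid retention to measure and no reason to alter either medium.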